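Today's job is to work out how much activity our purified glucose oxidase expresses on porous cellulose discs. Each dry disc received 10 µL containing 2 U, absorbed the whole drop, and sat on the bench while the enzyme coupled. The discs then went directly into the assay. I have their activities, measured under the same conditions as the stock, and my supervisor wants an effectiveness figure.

I should simply divide each disc's activity by the 2 U applied. I would need a protein balance if I had shaken the discs in enzyme solution and inferred loading from the activity left behind, because a shaken carrier can inactivate unbound enzyme and make it look bound. Here, each disc took up the entire dose at rest, and no liquid was removed. I therefore know the loading directly from what was pipetted. I will calculate the usual ratio for each disc and report the mean and spread.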